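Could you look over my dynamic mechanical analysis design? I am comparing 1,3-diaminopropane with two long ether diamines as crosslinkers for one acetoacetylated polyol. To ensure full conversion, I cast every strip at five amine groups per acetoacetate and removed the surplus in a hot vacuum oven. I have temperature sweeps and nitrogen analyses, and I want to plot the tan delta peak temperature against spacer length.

That plot would probably understate the Tg that diaminopropane can deliver, and attribute lost crosslinks to spacer length. At your feed, many diamines bind through just one nitrogen. Long ones go on to form bridges by transamination as the surplus leaves. Diaminopropane can apparently attack its own enamine instead, giving a six-membered aminal that uses up the site and persists through the oven, even in thin films.

Make strips with each diamine at 1.0, 1.2, 1.5, 2 and 2.5 amine groups per acetoacetate, keeping the thermal history and test frequency fixed. Plot transition temperature against feed first, including your existing strips. Expect the ether diamines to level off and diaminopropane to pass through a maximum near stoichiometry. Use that maximum and the two plateaus in your spacer comparison.

Matching nitrogen contents cannot establish matching networks, because rings retain nitrogen too. Compare rubbery storage moduli within each series instead. The ring explanation is only probable, so also look for an infrared ester band returning at 1739 cm⁻¹ alongside one near 1238 cm⁻¹.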